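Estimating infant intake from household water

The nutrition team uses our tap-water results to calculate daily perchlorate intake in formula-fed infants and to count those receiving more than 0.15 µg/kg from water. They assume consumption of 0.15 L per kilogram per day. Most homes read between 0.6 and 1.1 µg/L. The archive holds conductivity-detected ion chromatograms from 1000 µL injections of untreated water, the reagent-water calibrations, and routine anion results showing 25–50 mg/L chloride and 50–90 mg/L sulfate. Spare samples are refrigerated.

1. Establish recovery before calculating intakes. At this injection volume, perchlorate elutes on the tail of the common anions and can read a third to a half low near 1 µg/L. Clean check standards miss this, and many infants could be misclassified.
2. Prepare perchlorate-free waters spanning the homes' anion levels, spike at 0.5, 1 and 5 µg/L, and inject 1000 µL. Losses grow with volume and at lower concentrations, so the conditions must match. Findings vary among labs, which makes this local check necessary.
3. Calculate recovery as spiked-water response divided by the response of an equal reagent-water standard.
4. Calculate daily intake as 0.15 × reading / recovery, using the closest matrix and level. For example, 0.8 µg/L at a recovery of 0.6 gives 0.20 µg/kg instead of 0.12, which crosses the threshold.
5. Give the team both corrected and uncorrected counts, labelling newly flagged homes as probable exceedances. Confirm them on the spare samples by mass spectrometry or matrix-matched calibration, because the correction is provisional.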